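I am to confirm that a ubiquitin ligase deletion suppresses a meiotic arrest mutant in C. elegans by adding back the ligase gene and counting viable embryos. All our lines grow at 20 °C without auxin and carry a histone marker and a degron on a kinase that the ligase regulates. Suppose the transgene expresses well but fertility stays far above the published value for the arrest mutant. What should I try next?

Undoing one change would still leave an engineered protein in the same pathway. Additions to a protein can deplete it without being activated, and a shortage that healthy animals absorb may transform a mutant. Having it in every line therefore doesn't subtract it out.

My add-back worms would retain the tagged kinase. If that causes the fertility, no ligase transgene will restore full arrest, and I could spend months defending the wrong suppressor. This is only a suspicion in worms. In yeast meiosis, though, an uninduced degron can leave about a tenth of the usual Ndt80, even without the auxin receptor TIR1, strongly suppressing a division mutant while the wild type looks nearly normal.

Before making another transgene, I will cross the tag out of the double mutant and score the tagged arrest mutant by itself. Then I will complete the set of wild type, singles and double, with and without the tag. I will also compare kinase levels in stage-matched, untreated worms, using an antibody to the native protein. If the tagged kinase is scarce and the tagged single mutant is fertile, the gene to add back is the kinase: restoring its normal level should bring back the arrest.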